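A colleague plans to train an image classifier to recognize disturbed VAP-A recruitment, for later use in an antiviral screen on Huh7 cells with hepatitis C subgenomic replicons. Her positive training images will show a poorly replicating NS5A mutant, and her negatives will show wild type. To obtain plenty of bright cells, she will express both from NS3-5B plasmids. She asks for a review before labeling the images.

Each image reflects both the mutation and the way the protein was made, and the classifier will inherit both. Some NS5A mutants form clusters after plasmid expression that are absent in replicons, so she could train on a pattern her screen never contains. Because laboratories have reached mixed results, she should check the plasmid appearance in her own replicons, even if it seems normal.

Switching to replicons leaves a second problem, which is that the classifier might merely learn weak replication. Position and weakness can be separated: in one isolate or more, S225A concentrates NS5A near the nucleus, while P315A, with a similar deficit, does not.

She should image her mutant replicon alongside wild type and two replication-defective mutants from elsewhere in the protein. Their RNA and NS5A levels must match her mutant's at imaging. She should then score VAP-A and NS5A position blind in random cells of similar viral staining.

I would approve the positive label only if her mutant alone shifts, and would add the matched controls to the negative training set.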